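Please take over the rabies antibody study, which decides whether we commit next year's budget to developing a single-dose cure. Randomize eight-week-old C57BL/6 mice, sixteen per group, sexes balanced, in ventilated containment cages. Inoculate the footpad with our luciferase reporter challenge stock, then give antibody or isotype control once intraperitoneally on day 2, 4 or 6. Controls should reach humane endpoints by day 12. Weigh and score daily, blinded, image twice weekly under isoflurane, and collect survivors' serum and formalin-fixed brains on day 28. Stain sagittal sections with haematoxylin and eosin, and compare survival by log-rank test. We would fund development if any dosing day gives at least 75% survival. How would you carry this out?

What survival means here depends on where the virus is when the antibody arrives. The footpad lies roughly 3 to 4 cm from the spinal cord, and axonal transport covers centimetres per day. Allowing for uptake and replication, I would roughly expect cord infection by days 2 to 4 and brain disease several days later. Intraperitoneal antibody reaches the blood within hours. A day 2 dose could therefore intercept infection before it is established in the nervous system. That would be post-exposure prophylaxis, which already exists, yet it would trigger funding for a cure.

The finish also comes early. With an antibody half-life of roughly a week, about a tenth of the dose would remain on day 28, so survivors could still carry suppressed virus, though laboratories report mixed results on whether a single dose merely postpones disease. Haematoxylin and eosin cannot establish clearance, because infected neurons can look normal. Nor can a dark image, since black fur, pigment and bone can hide small foci.

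Other concerns carry less weight. The reporter could attenuate the virus, but controls reaching endpoints by day 12 would confirm a lethal challenge. Brief isoflurane exposure is shared across groups, and twelve survivors out of sixteen against none would be an unmistakable effect.

I would carry it out with two changes. First, apply the 75% threshold only to groups with established brain infection at treatment, documented by imaging and neurological scoring just before dosing. If even day 6 precedes that stage, the cure remains untested. Second, replace the day 28 finish with a clearance test, following survivors to about day 90 and freezing half of each brain and the spinal cord for viral RNA, with antigen staining of the fixed half. Trace RNA alone would not prove live virus. I am fairly confident that the present rule risks funding prevention or temporary suppression as a cure.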